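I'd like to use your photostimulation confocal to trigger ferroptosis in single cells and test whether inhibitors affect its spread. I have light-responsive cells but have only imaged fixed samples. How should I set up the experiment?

Start with a pilot to find the lowest light dose that reliably kills one cell, then test spread. I'm assuming your cells use a blue-responsive optogenetic system.

1. Plate in glass-bottom chambers at 80 to 90% confluence. Mix about one responsive cell with 20 to 50 parental cells, so stray light cannot activate neighbors, and keep them dark.
2. Equilibrate the stage at 37°C with humidified 5% CO2 for an hour. Use phenol red-free medium with a far-red death dye such as DRAQ7.
3. Use a 20× objective with focus lock. Find cells with red light, since GFP imaging and white light can activate them.
4. Draw a region inside one cell and try roughly 1, 5 and 20% power at your construct's activation wavelength, repeating pulses if it needs sustained light.
5. Image every two to five minutes for four to six hours. Include unstimulated fields and identically illuminated parental cells to check phototoxicity.
6. Compare vehicle, 1 µM liproxstatin-1 and 100 µM deferoxamine, scoring neighbor death by time and distance for about ten targets per condition on three days.

Inhibitors can save the target itself, which tells you nothing about spread. Add liproxstatin just after it dies, as a warm 2× solution. Deferoxamine can go in before illumination. It enters cells poorly, so with light-driven GPX4 degradation it can block spread while the target still dies, even after hours of pretreatment. This varies between systems, so check in your pilot and score spread only where the target died. To test the target's own iron dependence, add membrane-permeable 2,2′-bipyridyl (100 µM) before illumination, with a dark toxicity control.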